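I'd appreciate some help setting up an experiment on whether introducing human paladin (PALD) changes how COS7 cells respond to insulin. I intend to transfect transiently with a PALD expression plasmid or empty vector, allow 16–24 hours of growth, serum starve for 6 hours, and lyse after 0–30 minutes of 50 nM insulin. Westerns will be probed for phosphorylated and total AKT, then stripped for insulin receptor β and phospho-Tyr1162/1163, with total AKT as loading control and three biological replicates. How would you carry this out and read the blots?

Insulin binding makes its receptor autophosphorylate at Tyr1162/1163 within minutes, and AKT phosphorylation follows through IRS proteins and PI3K. Your blots therefore report receptor amount, receptor activation and downstream output, averaged over transfected and untransfected cells.

Transient expression in COS7 will probably put PALD well above its natural level. That would matter for a claim about what endogenous PALD does, which would need a knockdown. You are asking whether introducing it changes the response, and comparison with empty vector answers that directly, so go ahead.

Use equal DNA amounts and matched confluence, check transfection efficiency in a parallel GFP well, and confirm PALD expression by blot. After starvation, stimulate for 0, 2, 5, 15 and 30 minutes. Rinse with ice-cold PBS and lyse with protease and phosphatase inhibitors, including orthovanadate. Run both conditions from each replicate on the same gel, block with BSA, and keep exposures unsaturated. Probe each phospho-epitope before its total protein, and if possible cut the membrane between AKT (about 60 kDa) and receptor β (about 95 kDa) to reduce stripping. A total protein stain will confirm that total AKT is a steady loading reference.

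For each time point, calculate phospho-AKT/total AKT, receptor β/total AKT and phospho-receptor/receptor β. Compare the curves across your three independent transfections, paired by experiment. Vector cells should show low basal phosphorylation and a clear rise by about 5 minutes.

If receptor and phospho-receptor fall together, PALD is mainly lowering receptor abundance. Less phosphate per receptor points to reduced activation or faster dephosphorylation. Lower phospho-AKT with unchanged receptor signals places the effect downstream, and increases are read in the same way. Overlapping curves, with good transfection, mean no detectable effect at 50 nM insulin. Report any difference as the effect of PALD overexpression on the COS7 insulin response.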